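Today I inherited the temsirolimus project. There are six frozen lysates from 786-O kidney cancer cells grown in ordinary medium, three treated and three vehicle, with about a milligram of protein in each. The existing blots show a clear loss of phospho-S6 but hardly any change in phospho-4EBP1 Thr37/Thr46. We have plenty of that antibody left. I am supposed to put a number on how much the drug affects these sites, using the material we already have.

I should digest these lysates, capture the Thr37/Thr46 peptide with our antibody, and measure its singly and doubly phosphorylated forms against heavy standards by mass spectrometry. Densitometry won't give the number, because the antibody binds both forms. If the drug turns double into single, the band can stay put through substantial inhibition.

My order of work is as follows.

1. I'll check that trypsin keeps the epitope and both sites together, then list expected masses, including missed cleavages, at 79.97 Da extra per phosphate.
2. It is too late for SILAC, so I'll order heavy synthetic versions of the single form, the double form and an unmodified 4EBP1 peptide.
3. I'll denature, reduce, alkylate and digest 150 µg per lysate, spike every digest with equal amounts of the standards, and desalt on C18.
4. Capture will run overnight at 4°C with antibody covalently coupled to magnetic beads. The unmodified peptide needs its own antibody and beads.
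5. I'll wash with PBS, 10 mM ammonium bicarbonate and water, beginning with buffered 1 M KCl if background is troublesome.
6. I'll elute into small MALDI spots using CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid, confirm identities in reflector mode, and quantify in the more sensitive linear mode.
7. Partners should sit 8 Da apart per labelled lysine and 10 Da per labelled arginine.
8. For each form, fold change is treated endogenous/standard divided by vehicle endogenous/standard. I'll divide that by the unmodified peptide's fold change.

So I owe the group two numbers, and adding the forms together would undo the whole exercise. Replicate captures will show my technical scatter, which could reach about a quarter of the value. Relative peak heights won't give occupancy, and locating the lone phosphate takes MS/MS.

The S6 blot shows that the drug reached the pathway. Evidence for opposing changes is narrow, though, so these ratios must decide whether it happens in our cells.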